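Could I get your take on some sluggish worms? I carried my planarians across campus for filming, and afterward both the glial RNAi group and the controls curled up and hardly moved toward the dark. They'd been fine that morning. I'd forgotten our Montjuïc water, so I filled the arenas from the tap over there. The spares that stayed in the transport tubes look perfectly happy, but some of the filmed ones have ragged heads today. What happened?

The tap water is almost certainly to blame, most likely through chlorine or chloramine, or possibly copper from the pipes. These can cause curling followed by tissue loss at the head. Your spares made the same trip unharmed, and the controls suffered too, which argues against both transport and the RNAi.

Move the filmed worms into fresh Montjuïc water in clean dishes, rinse them two or three times, and keep them dark, unfed and at their usual temperature. Change the water daily and remove any that are disintegrating. Mildly damaged ones often regenerate within two weeks, but discard this session's data and repeat with unexposed animals, since head injury affects light avoidance.

Before refilming, rinse the arenas well and run a few spares in Montjuïc water under the same lamp, checking them again the next day. If they also curl, check whether the lamp is warming the water by more than a degree or two, and try new dishes in case of detergent residue.

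Leave a bottle of Montjuïc water in the filming room for next time. Letting tap water stand overnight won't remove chloramine or copper.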